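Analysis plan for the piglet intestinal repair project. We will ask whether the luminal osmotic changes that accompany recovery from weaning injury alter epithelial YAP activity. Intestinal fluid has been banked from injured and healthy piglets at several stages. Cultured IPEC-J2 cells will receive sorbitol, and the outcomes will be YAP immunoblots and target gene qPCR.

Phospho-YAP readings arise from opposing responses that depend on stress intensity. Around 0.1 M sorbitol, OXSR1 can restrain Hippo kinases, lowering phosphorylation and inducing YAP targets. At the conventional 0.2 M and above, LATS activation raises phosphorylation. A borrowed dose could therefore invert our conclusion.

We will measure the banked fluid by osmometer and set added sorbitol, in mM, equal to injured minus healthy osmolality, in mOsm/kg. Mouse colon regenerating after DSS gives about 100 mM, but we will derive the piglet value independently.

The primary outcome will be phosphorylated over total YAP after 20 minutes at that dose, relative to controls given an equal volume of medium. We will infer activation only if the ratio falls and CTGF and CYR61 transcripts rise. OXSR1 knockout should remove both effects, whereas NLK knockdown should preserve the fall.

Support comes from limited work in transformed human lines, and results elsewhere are mixed. We will therefore also test 0, 0.05, 0.1, 0.2 and 0.4 M at equal density, estimating each effect separately because a single slope could conceal a reversal.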